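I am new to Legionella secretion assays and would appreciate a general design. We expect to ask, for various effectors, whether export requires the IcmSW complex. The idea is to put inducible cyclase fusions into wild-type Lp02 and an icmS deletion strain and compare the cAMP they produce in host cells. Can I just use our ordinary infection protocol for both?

Keep most of it, but change when you collect the bacteria. Ordinary protocols use post-exponential cultures, and stationary phase lowers DotL, the Dot/Icm coupling protein, in the deletion strain alone. However carefully you synchronize them, you would be comparing different secretion machinery and could assign a requirement that doesn't exist.

Use a growth curve to schedule IPTG addition in early exponential phase, so that 2.5 hours of induction brings both strains to late exponential phase. Harvest then. At that age the mutant delivers independent effectors normally and dependent ones such as SdeA very poorly.

Always carry RalF as the independent standard and SdeA as the dependent one, and verify that both strains contain equal amounts of each fusion. Measure cAMP after 1 hour on differentiated U937 cells. Subtract the signal of a secretion-deficient strain from each value, then divide mutant by wild type.

A depressed RalF ratio means checking DotL, viability and the strain before going further. When RalF is about one and SdeA is far lower, go ahead and classify your effectors.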